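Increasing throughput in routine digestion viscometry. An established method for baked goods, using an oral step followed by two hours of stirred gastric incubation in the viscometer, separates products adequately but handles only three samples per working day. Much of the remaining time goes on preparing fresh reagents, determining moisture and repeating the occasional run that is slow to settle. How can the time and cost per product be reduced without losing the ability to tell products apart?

The biggest gain is to move the incubation out of the viscometer. Digest samples in a stirred or shaking 37 °C bath, start them 15 to 20 minutes apart, and measure each for about five minutes in a prewarmed cup. That should allow roughly 10 to 12 a day.

1. Validate the change first. Run five or six products, including your closest pair, in triplicate both ways. Absolute values may shift with the different mixing, so judge by ranking and separation relative to scatter.

2. Check whether a shorter digestion works. If existing traces separate products equally well at 30 or 60 minutes, stop there. This is the better route if you need the curve or continuous stirring proves essential.

3. Batch the reagents. Freeze concentrated electrolyte stocks in daily portions, adding calcium at use. Preweigh enzymes from one lot, dissolve them daily and keep them on ice.

4. Determine moisture once per homogenised batch, drying many products together, and freeze sealed test portions.

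5. Prevent slow settling by prewarming fluids, standardising crumb size and adding a brief, fixed mixing burst. If you use a Rapid Visco Analyser and a chewed lump still rides around on the paddle, try replacing the burst with three thin vertical wall baffles for it to break against. Leave about 1 mm clearance to the standard paddle, check for jamming and revalidate. If only the final viscosity is reported, an unsettled start rarely justifies a repeat.

Include a control product each day to catch drift. Cut replication last, moving to duplicates only where product differences are several times the standard deviation between runs.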